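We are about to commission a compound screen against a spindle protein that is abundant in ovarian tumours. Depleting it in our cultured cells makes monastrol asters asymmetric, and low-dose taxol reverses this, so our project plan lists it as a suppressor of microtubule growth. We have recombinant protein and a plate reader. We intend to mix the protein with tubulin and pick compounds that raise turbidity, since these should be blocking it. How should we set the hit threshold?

First establish whether blocking your target should raise or lower the signal. Taxol-reversible asymmetry can also follow depletion of an assembly promoter. If yours is one, real inhibitors would lower turbidity and your screen would discard them. The evidence for this is narrow and labs report mixed results, so test your own target as follows.

1. Confirm the phenotype after three hours in 70 µM monastrol, with and without 2 nM taxol. Record it as involvement in spindle microtubule dynamics, leaving direction open.

2. Put depleted and control cultures on ice for one hour, add warm medium, and fix at intervals. Obtain prometaphase spindle volumes from z-stacks. Delayed recovery suggests loss of an assembly promoter. Sample time zero too, because surviving polymer can give a head start that resembles faster polymerisation.

3. Combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, choosing a level at which neither buffer nor BSA controls polymerise. Read absorbance at 340 nm and inspect the product by microscopy, as aggregates and bundles also scatter light. Repeat with enough tubulin for controls to polymerise, which lets you see inhibition.

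4. Assemble 12 µM tubulin for an hour without taxol, titrating protein up to about 5 µM. Chill for 30 minutes and centrifuge cold. Calculate pellet/(pellet + supernatant) for tubulin. A value above the buffer control indicates stabilisation.

5. Commit to a role once the cellular and biochemical answers match, even if they contradict the project plan. If they conflict, postpone the screen. Any statement about plus-end speed also requires mitotic EB3 tracking, since bulk signals blend nucleation, elongation and stability.

For a promoter, screen at low tubulin for reduced turbidity. For a suppressor, screen at higher tubulin for restored turbidity. Then set the threshold from the scatter of your vehicle wells, and retest hits on tubulin alone.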